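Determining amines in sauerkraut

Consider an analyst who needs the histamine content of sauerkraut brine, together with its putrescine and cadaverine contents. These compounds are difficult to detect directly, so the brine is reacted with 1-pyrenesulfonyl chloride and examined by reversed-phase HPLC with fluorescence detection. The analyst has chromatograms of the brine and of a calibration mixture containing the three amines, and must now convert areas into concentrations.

Three amines can produce five genuine peaks here. The two linear diamines account for one each, and histamine can account for three. Its products all have the mass expected for two labels, and all show excimer fluorescence, the long-wavelength emission of interacting pyrenes. They appear to be isomers, so their presence does not mean that the reaction is unfinished. Imidazole tautomerism is a proposed cause, but readily explains only two. The evidence is slight enough that each laboratory should confirm the number.

Choosing the three tallest peaks is therefore unsafe, especially as histamine responds comparatively weakly. Instead, chromatograph each amine on its own at several concentrations and compare the complete trace with a reagent blank. Retain every peak that rises with concentration and emits near 486 nm on excitation at 350 nm.

On C18, look for two histamine peaks several minutes ahead of putrescine and one close behind cadaverine. Alter the gradient until this last pair has a resolution of at least 1.5, or cadaverine may read high. Then calibrate with histamine's combined area, and combine the same peaks in the brine.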